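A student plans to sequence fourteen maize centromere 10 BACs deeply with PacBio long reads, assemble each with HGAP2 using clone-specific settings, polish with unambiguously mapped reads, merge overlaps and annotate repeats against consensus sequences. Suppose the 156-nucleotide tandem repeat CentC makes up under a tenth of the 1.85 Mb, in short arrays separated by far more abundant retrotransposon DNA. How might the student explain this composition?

Under a tenth of 1.85 Mb means less than about 185 kb of CentC. Before explaining that biologically, I want to consider whether the assembler could have collapsed near-identical copies and made long arrays look short.

How much would have to be missing? For CentC to make up even half the region, I would need roughly another 1.5 Mb, or about 100 kb per clone, which approaches a whole BAC insert. That seems very unlikely here. Each clone is assembled separately, and reads several kilobases long can cross short arrays and anchor in distinctive retrotransposon junctions. Miscounting a few monomers would leave the picture intact, while a large collapse would show as excess read depth and an assembly much shorter than its insert.

I also wonder how representative the clones are, since long satellite arrays can be underrepresented in BAC libraries. That limits extrapolation to unsequenced regions, but it would not create the interspersed structure within this one.

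So I turn to the biology. Maize centromeric retrotransposons, the CRM elements, preferentially insert into centromeric chromatin. Repeated insertions into CentC and into one another would split arrays and dilute the satellite. Unequal recombination and repair of double-strand breaks can also delete CentC. Such losses are tolerable because centromere identity depends on the histone variant CENH3, which can occupy other sequences, and CentC abundance varies widely among maize centromeres and inbreds.

I would have the student treat the composition as real and explain it as ancestral CentC arrays fragmented and diluted by retrotransposon insertion, probably with some satellite deletion. The assembly can test that history: CentC on both sides of an element with matching target-site duplications indicates insertion into an array, while nesting order and divergence between each element's long terminal repeats give the sequence and approximate ages of the insertions.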